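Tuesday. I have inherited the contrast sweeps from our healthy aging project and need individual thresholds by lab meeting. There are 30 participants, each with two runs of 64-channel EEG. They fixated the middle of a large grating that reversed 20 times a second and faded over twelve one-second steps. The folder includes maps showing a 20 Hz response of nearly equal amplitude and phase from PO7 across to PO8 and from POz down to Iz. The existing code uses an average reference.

Neighboring scalp electrodes tend to share background activity, and subtracting one from another removes whatever they have in common. When a grating response is concentrated at Oz, that is useful: referencing to Oz, O1, O2, POz and Iz acts as a Laplacian and can discard much more of the noise than of the signal.

Do I have that concentration? These maps show a plateau, with the same amplitude and phase across all five sites. Here the neighbors share the response too, so subtracting them would leave almost nothing to measure. I will stay with the average reference and proceed as follows.

1. I will repair bad channels, discard trials with obvious movement, and look through the individual maps to confirm that the plateau is typical.

2. I will subtract the whole-head mean from every channel, as the code already does.

3. Within each run, I will average the waveforms belonging to each contrast before the Fourier transform, so activity that is not locked to the stimulus tends to cancel.

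4. I will read the amplitude at the reversal rate, 20 Hz. My bins are 1 Hz apart, so I will estimate noise from 13 through 18 Hz and 22 through 27 Hz. Subtracting their mean and dividing by their standard deviation gives z.

5. For each participant, I will keep the one electrode whose mean z is highest across the six most visible steps.

6. Following the fade downward, I will mark the threshold at the last nonsignificant step that has z above 2.33 in at least three of the four steps before it. If none qualifies, I will log a failed estimate.

7. I will summarize agreement between runs with ICC(3,1), resampling participants for an interval.

My slides will call these EEG thresholds, since I have not established how well they track what people can see.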